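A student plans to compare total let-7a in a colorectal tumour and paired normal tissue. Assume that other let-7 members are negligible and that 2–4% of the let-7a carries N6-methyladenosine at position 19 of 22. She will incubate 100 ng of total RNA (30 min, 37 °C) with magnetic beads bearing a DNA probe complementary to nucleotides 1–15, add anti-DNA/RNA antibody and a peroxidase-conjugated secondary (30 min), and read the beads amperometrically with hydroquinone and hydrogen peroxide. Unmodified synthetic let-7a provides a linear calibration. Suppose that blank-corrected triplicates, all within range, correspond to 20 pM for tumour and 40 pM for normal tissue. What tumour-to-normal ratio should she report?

Let's follow the RNA through the assay and ask whether any step treats methylated let-7a differently from the unmodified standard. If one did, a methylation difference between the tissues could look like a difference in amount.

We begin with capture. N6-methyladenosine can weaken a duplex when it lies in the paired region, but our probe pairs with nucleotides 1–15. Position 19 sits in the unpaired tail, four nucleotides beyond the last base pair, so it should barely affect hybridisation. The antibody recognises the DNA/RNA helix, which is identical for both forms. The secondary binds that antibody, and the peroxidase, hydroquinone and peroxide simply report how much conjugate remains. One methyl group gives the beads, washes and electrode no meaningful way to sort the molecules, and cellular m6A-binding proteins have been removed by extraction.

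Now we can bound the effect by supposing that methylated molecules were completely invisible. We would still detect 96–98% of the let-7a in each tissue. With 4% methylation in one and 2% in the other, the ratio would shift by only about 2%, putting the true value between 0.49 and 0.51. To create a twofold difference, about half the tumour's let-7a would have to go undetected, which is far beyond the methylated fraction available.

We might also wonder whether other RNA sticks to the beads or slows capture relative to the clean standards. Both samples contribute 100 ng and receive the same handling, so a modest proportional loss largely cancels. RNA that merely sticks does not form the hybrid that the antibody prefers, and nothing here suggests a background large enough to matter.

She should report a tumour-to-normal ratio of 20/40, or 0.50. In this pair, the tumour contains about half as much total let-7a per unit of total RNA as the normal tissue, and no methylation correction is needed.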